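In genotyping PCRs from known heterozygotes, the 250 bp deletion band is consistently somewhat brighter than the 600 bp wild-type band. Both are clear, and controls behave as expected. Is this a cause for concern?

No, that's expected. Shorter products amplify more efficiently, so the 250 bp band usually outcompetes the 600 bp band even though the alleles start at equal copy number. With both bands clear and the controls behaving, carry on and score by presence or absence.

Keep a known heterozygote in each run. Poor DNA can lose the larger band and make a heterozygote look homozygous for the deletion, so confirm any weak or unexpected homozygote with a separate reaction for the wild-type allele alone.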